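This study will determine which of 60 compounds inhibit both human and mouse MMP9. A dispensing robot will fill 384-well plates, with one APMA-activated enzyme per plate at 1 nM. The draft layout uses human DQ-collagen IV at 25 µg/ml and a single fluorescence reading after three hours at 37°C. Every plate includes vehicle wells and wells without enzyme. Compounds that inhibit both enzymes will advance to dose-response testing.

A hit list calculated straight from these endpoints could present noise as species selectivity. Active mouse MMP9 is expected to leave human collagen IV at blank level under these conditions, while human MMP9 gives a usable signal. Every mouse inhibition value would then have a denominator near zero.

Both enzymes will therefore be screened on a sensitive quenched peptide at 20 µM, with the following steps.

1. Kinetic dilution series will start near 0.06 nM human and 0.15 nM mouse enzyme. These starting points imply no activity ratio.
2. We will choose concentrations at which rate is proportional to enzyme, and an endpoint within the linear period.
3. A plate will be scored only if its vehicle wells clearly exceed its blanks.
4. Percent inhibition will be 100 × [1 − (compound − blank) / (vehicle − blank)].

Because the mouse collagen failure is sparsely documented, a qualification plate will test both enzymes on collagen IV and gelatin. Blank-level mouse collagen wells will be attributed to the pairing only if human MMP9 digests that lot and mouse MMP9 digests gelatin.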